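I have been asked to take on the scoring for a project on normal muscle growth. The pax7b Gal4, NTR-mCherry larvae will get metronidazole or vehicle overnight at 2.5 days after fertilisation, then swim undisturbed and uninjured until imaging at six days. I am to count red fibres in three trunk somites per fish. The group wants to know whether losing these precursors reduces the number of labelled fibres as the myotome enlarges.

Is there any reason to distrust a red fibre here? The case I know to watch for is muscle that is wounded after nitroreductase ablation. Fibres then turn red for a while, and counting them exaggerates what the precursors have supplied. That is why a repair experiment needs individual fibres followed over two days.

But that labelling appears only after a wound, and these fish will simply be growing. Drug treatment alone does not produce it. I therefore have no need for a separate tally of fading fibres, or for a series of images to find them.

What I need is an ordinary, consistent count. I will choose the same three somite positions in every larva, take stacks at identical settings, and score them with the treatment hidden. Both groups will include fibres labelled before treatment, so I will describe the result as a difference in total labelled fibres. Counting intact red mononucleate cells will tell me how well the ablation worked.

I will count the red fibres at six days as planned and compare treated fish with their vehicle siblings.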